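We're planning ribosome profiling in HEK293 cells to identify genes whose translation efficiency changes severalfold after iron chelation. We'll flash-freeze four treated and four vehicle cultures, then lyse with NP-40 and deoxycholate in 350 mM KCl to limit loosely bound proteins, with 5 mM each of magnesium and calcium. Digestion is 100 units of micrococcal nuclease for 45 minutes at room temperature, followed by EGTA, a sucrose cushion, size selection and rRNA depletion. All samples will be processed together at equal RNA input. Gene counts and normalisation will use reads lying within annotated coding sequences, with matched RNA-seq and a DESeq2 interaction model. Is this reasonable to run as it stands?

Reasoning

The least usual feature is the 350 mM KCl, which can do more than strip loosely bound proteins. High salt dissociates vacant ribosomes, but elongating ribosomes carrying peptidyl-tRNA are considerably more resistant and should largely survive with 5 mM magnesium. Salt can also slow micrococcal nuclease, leaving longer or more ragged footprints. That would matter for reading-frame assignment, but much less for counts summed across a gene, especially with equal inputs digested together.

The nuclease prefers A and U, so recovery will depend on sequence. However, each gene is compared with itself across conditions, and a shared bias should mostly cancel in the interaction term. Calcium is needed for digestion, and EGTA binds it much more strongly than magnesium, so stopping the reaction should leave ribosomes intact. Deoxycholate can precipitate with divalent cations, but mixed micelles with NP-40 reduce that tendency. Any iron chelator carried over should be negligible beside millimolar magnesium and calcium.

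Iron depletion also increases the binding of iron regulatory proteins to certain transcripts, which could produce protected fragments unrelated to translation. Their established sites lie mainly in untranslated regions, however, and the salt, cushion and restriction to coding sequences all work against such contamination. Flash-freezing avoids the artefacts of pretreating cells with cycloheximide.

Finally, chelation may lower translation globally. Ordinary DESeq2 normalisation will express each change relative to the typical gene, which is appropriate for finding selectively regulated transcripts. Four cultures per condition with matched RNA-seq should give good sensitivity to severalfold effects in adequately expressed genes.

None of these concerns seems likely to create or conceal changes of the size sought. The design is reasonable, with fairly high confidence, and can be run as it stands.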